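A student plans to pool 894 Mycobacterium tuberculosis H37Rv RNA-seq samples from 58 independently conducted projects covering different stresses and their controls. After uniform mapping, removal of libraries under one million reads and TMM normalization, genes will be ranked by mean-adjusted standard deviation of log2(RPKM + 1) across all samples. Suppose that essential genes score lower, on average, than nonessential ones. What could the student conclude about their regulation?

The signal begins as cellular RNA, whose abundance reflects both synthesis and decay. Extraction, ribosomal RNA depletion and library preparation then recover transcripts unevenly, and differences between projects will survive uniform mapping and TMM normalization. Some apparent plasticity will therefore be technical. To create the group difference, however, those biases would have to affect nonessential genes preferentially across hundreds of essential and thousands of nonessential genes. That is plausible for particular short, repetitive or very GC-rich genes, but less so for the whole comparison, especially when real stress responses often change expression manyfold. Batch effects are more likely to disturb individual ranks than to explain the average difference.

At sequencing, scarce transcripts may yield few or no reads. Because essential genes tend to be well expressed, they could appear steadier simply through lower counting noise. Removing shallow libraries and adjusting the standard deviation for mean expression address this directly. Adding one before taking logarithms also compresses variation in the weakest genes, so a large residual bias is unlikely.

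Normalization then discards changes in total RNA per cell. A transcript that falls along with most others during growth arrest can appear constant. This may be a large absolute change, but it only defines what the score measures, which is variation relative to the rest of the transcriptome.

The student could reasonably conclude that essential genes have, on average, more stable relative expression across the sampled conditions, consistent with core functions being buffered while more dispensable genes respond to the environment. The result would not identify the regulatory mechanism, demonstrate constant protein levels or imply that essential genes are unregulated. Recovering the same trend from stress-versus-control contrasts within projects would strengthen that conclusion.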